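Anyone doing flow cytometry would assume that a gentle detachment enzyme leaves a cell's surface alone. Yet give macrophages a long, warm Accutase digestion and their CD11b staining falls, probably because this surface protein gets cut. The cells seem to have made less.

Microscopists meet something similar. Mild detergent, kept in every buffer to let antibodies into Toxoplasma cysts, can wash a protein off the edge of older cysts, so it seems to have moved inward. Each treatment does its job and takes something extra.

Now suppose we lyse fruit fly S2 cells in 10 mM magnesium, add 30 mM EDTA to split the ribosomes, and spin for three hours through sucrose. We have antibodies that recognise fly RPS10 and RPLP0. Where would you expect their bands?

Again we are breaking one association while counting on another to hold, and reagents don't respect that distinction. EDTA is our enzyme or detergent, and the subunit's proteins are the exposed material. As magnesium goes, rRNA loosens, so blots may understate the subunits.

In human lysate, RPS10 appears to come off completely and remain at the top, away from 18S rRNA, while RPLP0 comes off partly. I'd suspect that in flies, but you must check. Run treated and untreated samples, save everything including the loading zone, and locate the subunits by absorbance and rRNA. Then blot every fraction, and trust only a marker that follows its subunit's RNA.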